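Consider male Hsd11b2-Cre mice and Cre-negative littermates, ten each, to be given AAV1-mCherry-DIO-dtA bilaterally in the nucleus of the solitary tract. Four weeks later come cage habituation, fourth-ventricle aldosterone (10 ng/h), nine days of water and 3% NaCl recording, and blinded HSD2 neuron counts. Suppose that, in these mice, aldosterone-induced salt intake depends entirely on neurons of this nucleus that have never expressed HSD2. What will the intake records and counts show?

The neurons that drive intake lie in the injected nucleus, so many will take up the virus alongside the HSD2 neurons. If they died too, salt intake would fall and the HSD2 neurons would wrongly get the credit. For that to happen, they would have to make dtA without Cre or be killed by their dying neighbours.

Neither is likely on a scale that matters. The dtA sequence is inverted until Cre flips it, and cells that have never expressed HSD2 should have no Cre with a faithful driver. They simply make mCherry. Any rare Cre-independent expression, like damage from the needle, would affect both genotypes, since both receive the same virus. The A fragment also lacks the part of the toxin needed to enter cells, so material released from a dying neuron has no efficient way into the next. Finally, HSD2 neurons are a sparse population, roughly a few hundred cells, and the local inflammation from clearing them should have largely subsided by four weeks. The neighbouring circuit should therefore remain functional.

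The blinded counts will show a marked loss of HSD2 neurons in well-injected Cre-positive mice, with perhaps some survivors at the edges of the injection, and a normal complement in their Cre-negative littermates. Surviving mCherry-labelled neurons will mark the injection sites in both groups.

The intake records will look alike. Both genotypes will increase their consumption of 3% NaCl during the nine days of aldosterone, to a similar degree within ordinary variation between mice, and there is no particular reason to expect water intake to differ. The Cre-positive mice will have lost most of their HSD2 neurons while keeping their aldosterone-induced salt appetite.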